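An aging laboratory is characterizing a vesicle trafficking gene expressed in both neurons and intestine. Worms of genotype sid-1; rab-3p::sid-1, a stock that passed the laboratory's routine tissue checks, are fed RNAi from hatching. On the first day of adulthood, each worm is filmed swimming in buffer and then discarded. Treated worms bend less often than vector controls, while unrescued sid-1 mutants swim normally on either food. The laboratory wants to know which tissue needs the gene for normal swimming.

A phenotype in this strain reflects silencing in whichever cells made SID-1 before the measurement. The relevant expression pattern is therefore the one between the start of feeding and the moment of scoring.

In lifespan and late-life assays, that interval causes trouble. The rab-3 promoter can become active in the intestine from about adult day 5, and rab-3p::sid-1 animals can respond to intestinal RNAi. An effect in old worms could then belong to neurons, gut or both, unless specificity had been verified at those ages.

Here, the worms were filmed on day 1. Expression that would begin several days later cannot alter a recording already made, and the routine checks cover the young stages that were used. The usual interpretation applies, and the analysis follows from the design.

1. Count body bends over the same fixed interval for each worm, without knowing its treatment, and convert the count to bends per minute.
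2. Average the rates within each strain, food and independent replicate.
3. For the rescued strain, subtract the vector mean from the RNAi mean. This gives the effect of feeding RNAi when the transgene is present.
4. Make the same subtraction for the unrescued mutant. This captures residual silencing and any general effect of the bacteria, and it should be near zero here.
5. Subtract the second difference from the first within each replicate. The remainder is the effect that depends on restoring SID-1.
6. Report the mean remainder with a confidence interval across replicates, together with the age at scoring.

If that interval supports a reduction, conclude that neuronal knockdown impairs swimming in young adults, and thus that neurons need the gene for normal movement at this age. This conclusion requires no imaging or silencing tests in aged worms, so the laboratory can write it up as planned.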